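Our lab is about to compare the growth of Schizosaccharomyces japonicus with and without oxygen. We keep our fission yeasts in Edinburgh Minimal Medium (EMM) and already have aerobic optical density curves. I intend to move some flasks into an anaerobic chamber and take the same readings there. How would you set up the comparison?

Pilot EMM in your own chamber, at your intended temperature, after an anaerobic preculture in EMM. This yeast substitutes hopanoids for sterols, so it needs no sterol supplement, and it can roughly match its aerobic rate in EMM at 37 °C. However, laboratories disagree about anaerobic growth in this medium, and the reason is unknown.

Grow an overnight culture in air at 30 °C, inoculate oxygen-purged medium inside the chamber, and let it reach the end of exponential phase. Start the measured flasks from that preculture. Simply moving flasks inside can mislead you, because lipids made in air support a few divisions.

Run EMM and yeast extract with supplements (YES), each with and without oxygen. Include anaerobic S. pombe, whose continued growth would suggest oxygen contamination.

If S. japonicus grows in aerobic EMM and anaerobic YES but not anaerobic EMM, switch to YES or to buffered, supplemented yeast nitrogen base, both tested alternatives. Then compare doubling times within one medium, dividing ln(2) by the exponential-phase slope of ln(optical density) against time.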